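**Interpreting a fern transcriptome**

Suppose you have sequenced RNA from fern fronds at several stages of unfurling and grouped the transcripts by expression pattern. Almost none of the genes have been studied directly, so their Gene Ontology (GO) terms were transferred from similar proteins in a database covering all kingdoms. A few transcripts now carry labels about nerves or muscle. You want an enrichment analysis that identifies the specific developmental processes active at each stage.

Start your vocabulary from every term with experimental support in any green plant, and work upward. Expect a plant-wide set to cover roughly a quarter of GO. One drawn from ferns alone would miss common functions.

Working downward, by cutting each non-plant term and its descendants, removes real biology. Curators have given plant genes terms that lie under, or regulate, processes defined around animals. Epidermal and vascular development are both affected, and both matter in a growing frond.

With the experimental terms collected, proceed as follows.

1. Add terms constrained to occur only in green plants, whether or not they have annotations.
2. Add all ancestors, logging which starting terms led to each.
3. Flag conflicts with the taxon constraints and count them, as their general frequency is unmeasured. Read the annotations behind each. Keep true plant processes even under a forbidden parent, and keep effects on other organisms if relevant. Reject annotations that look computational despite a manual evidence code, then rebuild the ancestors.
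4. Deal with animal ancestors introduced by valid terms. You can follow only "is a" and "part of" links, and retain such ancestors in the graph while omitting them from reports. Neither remedy has been tested.
5. Move each fern annotation outside the set to the most specific allowed ancestor along every upward path. Store the original, and regard the one or more replacements as hypotheses.
6. Audit the outcome. Explain each experimental annotation lost, trace each surviving animal term, and add valid excluded functions that nobody has yet annotated.
7. Run the enrichment with the same mapping applied to the expression groups and the background.

This procedure preserves more detail than a GO slim, although a slim is enough for an overview. Functions peculiar to ferns may remain poorly covered. Whether the labels become more accurate is unknown, so evaluate them against experimental annotations withheld from the build.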